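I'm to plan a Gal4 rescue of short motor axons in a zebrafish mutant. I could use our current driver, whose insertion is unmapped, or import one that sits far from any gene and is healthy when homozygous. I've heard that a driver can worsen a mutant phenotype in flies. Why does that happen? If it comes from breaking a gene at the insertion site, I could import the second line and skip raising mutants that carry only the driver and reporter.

The cause hasn't been worked out. What is known is that one repo-GAL4 chromosome lengthens the already elongated nerve cord of Drosophila brv¹ larvae by nearly half. That insertion lies in repo and is homozygous lethal, which makes reduced Repo function a candidate. A linked variant could also be responsible, as could strong GAL4 or GFP expression in glia.

An insertion map would tell me nothing about those alternatives, so the imported line's tidy address doesn't earn it an exemption. That a driver can modify a mutant at all is enough reason to control for it in my fish. If it shortened axons while the transgene lengthened them, comparison with plain mutants could show nothing.

Fortunately, I can design this without knowing the mechanism. I'll compare mutant siblings that share one copy of the same driver chromosome and reporter, with and without the rescue transgene. Rescue is the difference in their mean axon lengths, reported with its confidence interval.

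I'll stay with our current line and reserve tank space for both groups.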